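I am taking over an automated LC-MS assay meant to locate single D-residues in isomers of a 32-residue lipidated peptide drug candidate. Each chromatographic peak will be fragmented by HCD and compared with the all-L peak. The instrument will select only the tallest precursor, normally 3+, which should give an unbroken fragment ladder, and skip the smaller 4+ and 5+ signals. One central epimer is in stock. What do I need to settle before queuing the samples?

The tallest-precursor rule stands out, because it lets abundance pick the charge. In liraglutide, 3+ yields a full ladder without locating D-residues, while 4+ marks central ones with stronger doubly charged y ions. Our candidate's behaviour is untested, so I will target all three charges with the stocked epimer and the all-L form, scanning energy at each.

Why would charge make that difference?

Nobody knows. The gain itself might come from the D-residue altering folding and charge distribution, but that is only a possibility and cannot choose my setting.

I will collect 20 spectra per sample, match b and y ions within 10 ppm with charges kept separate, normalise to total matched intensity, subtract the reference and t-test the differences. I want a significant change near the known site that is absent between separate all-L runs. Sites proposed for unknowns will need synthetic confirmation, and flat profiles will remain unresolved. I will lock the assay to the charge and energy that pass this check, and use another method if none passes.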